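When recovery depends on the property being measured, what I recover misrepresents what I had. Today's reading offers two cases.

Bacterial films are measured by staining them and extracting the dye with ethanol. Treated films can retain more dye than controls, possibly because their cells pack more densely, so a real increase stays behind on the glass.

Mouse intestine cultured overnight sheds its villi, the tiny projections of its lining. These can carry the whole detectable response to a stimulus, so harvesting only the remaining tissue makes it seem inert. In both cases, the leftovers are distinctive.

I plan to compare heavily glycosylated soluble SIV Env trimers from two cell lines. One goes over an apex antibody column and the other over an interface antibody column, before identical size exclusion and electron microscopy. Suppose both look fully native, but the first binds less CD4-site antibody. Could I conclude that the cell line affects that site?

Each sample passes through a different selective step, which could create a difference by itself. Uncaptured trimers are my retained dye or shed villi. If they bind the CD4-site antibody best, the first preparation will read low, and I'll wrongly blame the cells. Stronger elution wouldn't retrieve molecules that never bound.

An antibody column can shift binding far from its own footprint in native-looking material, probably by selecting glycan variants. In one HIV-1 trimer, apex selection with PGT145 gives less CD4-site and V3-glycan binding than PGT151 or 2G12 selection. For SIV, that is only a suspicion. Before concluding anything, I'll split each harvest across both columns and a less selective reference, then test every major epitope cluster by surface plasmon resonance at matched capture levels.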